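To count gene-corrected cells, people insert a fluorescent reporter alongside the repair. I read that a reporter with its own promoter can light up many cells that make almost none of the therapeutic protein, possibly because that promoter suppresses the native one.

Similarly, tiny channels cast in a water-softening composite look excellent straight off the mold, then lose much of their depth during soaking and sealing. Both inspections come before a step that can still fail.

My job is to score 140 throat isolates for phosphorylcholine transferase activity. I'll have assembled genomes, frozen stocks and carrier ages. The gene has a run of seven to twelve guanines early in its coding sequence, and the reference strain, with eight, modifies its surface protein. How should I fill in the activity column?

Sequence is also an early inspection, and passing it leaves room for later failure. An intact reading frame is my glowing cell or crisp channel, while the modification is what I need. Counting frames could inflate my total.

Eleven guanines keep the frame but add a glycine, which in one such transferase abolishes detectable modification for unknown reasons. So I'll predict ON for eight, if the gene otherwise matches, and OFF for seven, nine, ten and twelve. Eleven gets "in frame, function unresolved". It stays out of the ON count until I've blotted denatured samples from several independent isolates, beside active and frameshifted controls.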